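Sequence typing is meant to tell whether bacteria recovered from a mouse are the strain that it was given. But the method reads only seven conserved genes, and resident Staphylococcus aureus can match at all seven, making failed colonisation look successful. Passing an identity test means little until we know what else passes.

**Worked case**

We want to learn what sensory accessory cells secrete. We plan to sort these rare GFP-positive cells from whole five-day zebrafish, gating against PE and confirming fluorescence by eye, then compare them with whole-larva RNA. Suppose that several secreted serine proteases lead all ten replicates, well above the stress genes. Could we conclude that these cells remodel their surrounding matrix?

Identity again hangs on one test, so whatever else satisfies it lends its properties to the intended population. The gate is the sequence type, and digestive cells may be the residents, admitted through autofluorescence or slight reporter activity. Trypsin, elastase and chymotrypsin are all secreted serine proteases, so digestion could be mistaken for remodelling.

The conclusion would be unsupported. Highly expressed, pancreas-specific transcripts from a few co-sorted cells can top such a list, leaving real markers a hundred places down. Neither gating, inspection nor replication excludes this. Check which organ normally makes the proteases, and flag genes that vary with them. Because qPCR on the sorted RNA would reproduce any contamination, locate the transcripts by in situ hybridization in intact larvae, and credit the accessory cells only with those found there.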